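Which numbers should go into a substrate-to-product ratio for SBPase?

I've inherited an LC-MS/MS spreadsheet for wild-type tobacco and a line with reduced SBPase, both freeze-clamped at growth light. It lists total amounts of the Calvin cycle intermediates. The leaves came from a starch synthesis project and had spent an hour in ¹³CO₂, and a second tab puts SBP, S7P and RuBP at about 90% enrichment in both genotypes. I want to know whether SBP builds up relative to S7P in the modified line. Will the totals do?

They will. The time to distrust total SBP is when a sizeable part of it remains unlabelled while its product, S7P, fills with ¹³C. That happens in maize and cassava, and it points to an idle pool or an unresolved compound that standards cannot expose. The ratio then exaggerates any holdup at SBPase.

Your second tab settles the matter for these leaves. SBP is as highly enriched as S7P and RuBP in both genotypes, so it is turning over with the cycle, as expected for tobacco. You need no correction factor or further experiment.

Take each compound's amount, summed over its isotopologues, and divide SBP by S7P within each sample. Compare the genotypes using individual plants as replicates, and give the fold difference with a confidence interval. Fresh weight or chlorophyll cancels from the ratio, so either basis works. Mention the matching enrichments in your methods.

A higher ratio in the modified line would fit its reduced SBPase activity. If you also want to say how strongly that enzyme controls photosynthesis, relate measured activity to CO₂ assimilation in the two genotypes.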